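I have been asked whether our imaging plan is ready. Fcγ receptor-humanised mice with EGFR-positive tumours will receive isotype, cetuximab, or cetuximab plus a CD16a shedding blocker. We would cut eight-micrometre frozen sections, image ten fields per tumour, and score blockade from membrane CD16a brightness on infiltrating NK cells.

We would be judging one removal process by what is left behind. That fails whenever production or other traffic changes too. I remember that macrophages with less surface CD36, a fat transporter, can absorb more fat, possibly by drawing on an internal reserve.

My membrane signal likewise depends on synthesis and internalisation. By cytometry in the lung carcinoma model, an effective combination can reduce tumour NK CD16a, probably for reasons besides cleavage. I suspect that microscopy would also make a good blocker look bad.

So it isn't ready. I'll make cytometry of blood NK cells the deciding assay, with day 21 samples stained cold using a non-competing clone. Cetuximab should reduce the CD16a-positive fraction against isotype, and the blocker should prevent that reduction. I'll verify both in our model, and won't let dim sections overrule them.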